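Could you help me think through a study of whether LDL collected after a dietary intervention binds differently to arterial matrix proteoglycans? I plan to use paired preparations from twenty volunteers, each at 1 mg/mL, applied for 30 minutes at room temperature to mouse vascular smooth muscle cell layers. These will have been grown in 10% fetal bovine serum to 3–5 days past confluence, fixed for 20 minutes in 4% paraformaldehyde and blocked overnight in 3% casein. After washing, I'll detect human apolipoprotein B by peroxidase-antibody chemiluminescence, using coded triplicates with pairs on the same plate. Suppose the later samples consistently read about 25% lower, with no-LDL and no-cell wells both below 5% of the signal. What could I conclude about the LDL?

You could conclude that the post-intervention LDL binds about 25% less to this proteoglycan-rich cell layer, reasonably read as weaker matrix binding in vitro.

Whole cells do bring LDL receptors, but these would need to carry at least a quarter of the signal to explain your drop. That is unlikely. Growth in serum to beyond confluence suppresses their expression, and fixation prevents uptake and recycling. Any surviving receptors would saturate at roughly tens of micrograms per mL, so at 1 mg/mL they would add a small, similar amount to both samples, while the abundant matrix sites dominate. Your low blanks and coded, same-plate pairs also make background or plate variation poor explanations.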